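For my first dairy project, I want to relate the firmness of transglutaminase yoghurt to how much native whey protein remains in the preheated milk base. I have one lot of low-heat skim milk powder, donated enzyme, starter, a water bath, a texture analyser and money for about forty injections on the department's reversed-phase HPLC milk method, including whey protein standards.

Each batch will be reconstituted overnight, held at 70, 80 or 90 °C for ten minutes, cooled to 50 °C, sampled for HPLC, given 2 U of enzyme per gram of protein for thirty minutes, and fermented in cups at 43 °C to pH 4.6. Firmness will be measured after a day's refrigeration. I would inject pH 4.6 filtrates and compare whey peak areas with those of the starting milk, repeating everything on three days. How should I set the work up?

Three heated milks and one starting milk on each of three days make twelve filtrates. Even injecting each twice uses only twenty-four runs, leaving about sixteen for standards, blanks and repeats, so the budget holds.

The temperatures should spread the results well. After ten minutes at temperature, I would guess that 80 to 90% of the whey protein stays native at 70 °C, around half at 80 °C and a fifth or less at 90 °C. Those figures are rough, but the gaps dwarf a few percent of injection error. Starting from about 5 g/L, even 5% survival leaves 0.25 g/L before dilution, which should be measurable. Whatever denatured during drying is modest in low-heat powder and common to every batch.

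Reversed-phase milk methods generally unfold proteins, which would be a problem if I injected the milk itself. However, precipitation at pH 4.6 has already removed denatured whey with the casein, so the filtrate peaks measure what I want. Cross-linking cannot distort them either, because I sample before adding enzyme. The transglutaminase will keep working into fermentation, for longer than its nominal thirty minutes, until acidity slows it. That is part of making this yoghurt, and every batch gets the same dose, temperatures and final pH.

The remaining risk is overinterpretation. Heating firms yoghurt even without enzyme, while also making the milk easier to cross-link, so I won't be able to apportion firmness between those routes. Enzyme-free batches would help with that, but would double the fermentations for a question I haven't asked.

I'll run the work as written, with all three temperatures on each day, and plot each batch's mean firmness against its percentage of native whey remaining. The nine points, marked by day, will describe how the two vary together in this process.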